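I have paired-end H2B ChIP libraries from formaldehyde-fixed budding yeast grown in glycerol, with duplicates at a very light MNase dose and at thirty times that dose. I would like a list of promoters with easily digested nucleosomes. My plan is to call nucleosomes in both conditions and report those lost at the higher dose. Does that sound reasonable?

That comparison will miss many of them. Fragile particles are already cut below nucleosome length in the light digest, so there is often no ordinary peak to lose. An all-size profile also fails, since their fragments may sit in a class making up only a few percent of the library.

Pool consistent duplicates within each dose, and split the fragments into under 140 bp and 140–200 bp. Most importantly, normalize each class in each digest to its own total, as counts per million (CPM), and call candidates from the light digest's short class.

Require at least five fragments. Keep candidates that either overlap no ordinary nucleosome, called from pooled 140–200 bp fragments, or have at least fourfold more short than mononucleosomal CPM in the light digest.

Regress log2(short CPM + pseudocount) on log2(dose), using the median of sample medians as the pseudocount, and remove the slopes' GC trend with LOESS at span 0.1. List promoters with a strongly negative candidate within 200 bp upstream of the transcription start site.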